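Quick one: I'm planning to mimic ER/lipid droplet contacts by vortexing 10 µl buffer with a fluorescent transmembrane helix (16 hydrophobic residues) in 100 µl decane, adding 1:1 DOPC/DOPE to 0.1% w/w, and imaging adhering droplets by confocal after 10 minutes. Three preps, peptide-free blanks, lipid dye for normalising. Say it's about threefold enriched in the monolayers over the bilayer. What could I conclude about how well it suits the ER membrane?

Let's start with what we're borrowing. Adhering droplets and painted bilayers in alkanes were developed largely to make sealed membranes for electrical work, where leftover solvent is often tolerable. Using one to judge a transmembrane helix relies on something more: the bilayer must have an ER-like thickness and a core made of lipid chains. For the monolayer, we also need an oil that resembles a lipid droplet's interior.

Decane fails the first requirement. It is short enough to mix with the acyl chains and remain between the leaflets, giving a hydrophobic thickness of roughly 4 to 5 nm, against about 2.7 nm without solvent. Our 16 residues, at 0.15 nm each, span about 2.4 nm. That is a reasonable fit to the thin ER membrane, but around 2 nm short here. To cross it, the helix must pinch the bilayer or bury its polar ends, whereas at the monolayer it can lie along the interface with no thickness to match. Threefold enrichment represents only about 1.1 kT, which that mismatch could easily supply. The lipid dye corrects for leaflet number and optics, but leaves this penalty untouched.

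We also have the wrong oil behind the monolayer. Decane lacks the ester groups of triglycerides, so it solvates the peptide differently. That could move the ratio appreciably too, though the direction is harder to predict.

So we could conclude that the helix prefers a decane-backed monolayer to a decane-swollen bilayer, probably in good part because it is too short to span the latter. It could still suit the ER perfectly well. Let's repeat this in triolein, which leaves a much thinner bilayer, and check specific capacitance on an electrode-mounted pair, expecting roughly 0.7 to 0.9 µF/cm² when solvent-poor versus about 0.4 in decane. Insertion into solvent-free liposomes or ER microsomes would test suitability more directly.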